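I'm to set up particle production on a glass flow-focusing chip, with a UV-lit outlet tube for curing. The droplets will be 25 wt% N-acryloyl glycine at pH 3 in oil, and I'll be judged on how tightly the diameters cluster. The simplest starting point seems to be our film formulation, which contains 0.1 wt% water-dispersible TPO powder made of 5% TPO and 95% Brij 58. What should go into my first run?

I should start at 0.001 wt% powder and provide about 20 minutes under the lamp. In a coaxial glass device, this same solution with 0.1 wt% powder gives a size coefficient of variation beyond 50%. With a hundredth of the powder, it gives about 5% at suitable flows and still reaches over 90% conversion. My best guess is that the surfactant tips steady dripping toward jetting, and my chip relies on steady dripping too. A film never has to pinch off into drops, so its success says nothing about this.

I'll tune for regular droplets, then make the illuminated tube volume equal to the total hourly flow multiplied by a third of an hour.

Can I count on this working? No, because the move from a coaxial nozzle to my chip and lamp is untested. I'll need to measure diameters from the first collection and examine it for debris or cloudiness.

The first run gets 0.001 wt%. If the particles seem undercured, I'll add exposure time before I add powder.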